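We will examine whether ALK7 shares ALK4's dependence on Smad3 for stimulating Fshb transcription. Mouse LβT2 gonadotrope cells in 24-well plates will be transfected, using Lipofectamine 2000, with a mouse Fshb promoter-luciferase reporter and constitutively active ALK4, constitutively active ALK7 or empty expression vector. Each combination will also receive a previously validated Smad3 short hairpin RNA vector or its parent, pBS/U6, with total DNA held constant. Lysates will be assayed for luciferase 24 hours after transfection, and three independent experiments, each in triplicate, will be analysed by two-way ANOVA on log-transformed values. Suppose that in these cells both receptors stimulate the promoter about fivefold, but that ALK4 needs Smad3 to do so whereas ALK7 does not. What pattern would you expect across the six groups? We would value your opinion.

If this experiment misled you, the likeliest hidden step would be the timing of Smad3 depletion. The hairpin, receptor and reporter arrive together, so some luciferase can be made before existing Smad3 protein has decayed, and earlier validation does not guarantee full depletion at 24 hours. To erase the distinction, though, Smad3 would have to remain sufficient for most of the period of reporter accumulation. The receptor and reporter also take time to appear, much of the measured luciferase is made late, and co-transfection puts the hairpin into the cells you are measuring. I would therefore expect some residual ALK4 response, with the difference still visible. A complete failure would also declare itself, because ALK4 would be unaffected.

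The other consideration is that LβT2 cells make activin B, so Smad3 knockdown may lower basal promoter activity. That could reduce the raw ALK7 signal and suggest dependence where there is none. The shift could plausibly be twofold, but your empty vector plus hairpin group measures it, and the log-scale analysis separates a shared proportional fall from a loss of induction.

With pBS/U6, I would expect about 1 for empty vector, 5 for ALK4 and 5 for ALK7. With the Smad3 hairpin, empty vector should be at or somewhat below 1, ALK4 should fall much of the way towards that baseline, and ALK7 should remain about fivefold above it. For illustration, if basal activity fell to 0.7, those three groups might read roughly 0.7, 1–2 and 3.5. You should see a receptor-by-hairpin interaction, and the decisive contrast is that knockdown reduces ALK4's fold induction more than ALK7's. The design should reveal that difference as it stands.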